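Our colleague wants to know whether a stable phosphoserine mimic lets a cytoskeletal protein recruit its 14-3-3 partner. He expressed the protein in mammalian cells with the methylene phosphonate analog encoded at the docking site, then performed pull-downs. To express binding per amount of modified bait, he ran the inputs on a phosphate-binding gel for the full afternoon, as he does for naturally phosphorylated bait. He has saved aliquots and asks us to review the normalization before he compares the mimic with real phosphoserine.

A protein bearing this analog can migrate far behind both its phosphoserine and serine forms on a Phos-tag gel, although pKa reasoning would place it between them. A run long enough to split the natural forms can leave the analog band diffuse. If he undercounts that band, he will overstate binding per modified molecule, or wrongly decide that the bait contains no analog.

The essential repair is to rerun the saved inputs for less time. He should make all three forms in E. coli as standards and load them beside bait from cells grown with and without analog. Wild-type bait from the same cells will reveal bands due to native phosphorylation. An 8% gel at 25 mA for about 100–120 minutes is a starting point. He should keep the briefest run that cleanly separates a compact analog band, shortening it if the band spreads. Serine and phosphoserine can stay together. The band order is not widely tested, so his standards have the final say.

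Next, he should blot the complete resolving gel and locate the high band that aligns with the analog standard and requires analog in the medium. The incorporated fraction is upper / (upper + lower). Multiplying total bait by this fraction gives the amount of modified bait. Titrating the analog may raise the fraction, but a substantial lower band is normal.

He should then confirm that the bands collapse into one on ordinary SDS-PAGE, and search tandem mass spectra for analog, phosphoserine, serine and glutamine. Any real phosphoserine could recruit the partner too, so he should assess it on a second, longer gel and examine the no-analog pull-down.

Only after accounting for that background should he divide the bound partner signal by the amount of modified bait.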